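Dear colleague,

When two processes are coupled, blocking one can shift the other, and the intended target gets blamed for everything.

Leaves given streptomycin to stop chloroplast protein synthesis also become slow to clear a protective pigment. The clearing enzyme is made elsewhere, but possibly responds to interrupted repair. Routine fluorescence readings can look no different, so, as with any overlooked neighbour, you must measure it directly.

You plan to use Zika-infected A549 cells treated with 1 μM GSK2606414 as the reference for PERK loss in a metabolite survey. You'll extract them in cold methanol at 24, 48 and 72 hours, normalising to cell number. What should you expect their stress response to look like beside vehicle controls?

Your reference assumes that one part of a coupled system can be switched off while the rest holds still. Read PERK for chloroplast repair and its fellow sensor IRE1α for pigment clearance. Any metabolites that follow IRE1α could be misfiled under PERK.

You might guess that IRE1α would rise to compensate, and the leaves can't tell you otherwise. In these cells, however, expect PERK to be blocked throughout, with IRE1α phosphorylation unchanged at 24 hours and partly reduced at 48 and 72. The cause is unresolved, and titration doesn't pull the effects apart.

Pair every extraction with blots for PERK, phospho-IRE1α and total IRE1α, because ATF4 and spliced XBP1 die away while sensor phosphorylation persists. Wherever the IRE1α ratio falls, label that reference as affecting both sensors.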